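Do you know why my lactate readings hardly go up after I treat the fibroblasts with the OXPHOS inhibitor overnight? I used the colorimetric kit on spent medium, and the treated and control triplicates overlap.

My best bet is that the assay is saturated, since overnight medium often contains several millimolar lactate, far above most kits' range.

1. Run 1:10, 1:50 and 1:200 dilutions of leftover medium. If the groups separate on dilution, you have your answer.
2. Accumulated lactate and serum background may hide the change. Try a 2 to 4 hour collection in fresh medium with dialysed serum, subtract a cell-free blank, and remove LDH with a 10 kDa filter.
3. Treated wells may contain fewer cells, so normalise to cell count or protein.
4. The inhibitor may not be working. Include 1 µM oligomycin as a positive control. If only oligomycin raises lactate, titrate your inhibitor against oxygen consumption, since some complex I inhibitors can need much higher doses in mouse cells than in human ones.

If oligomycin also does nothing, your cells may already be highly glycolytic, so measure oxygen consumption directly.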